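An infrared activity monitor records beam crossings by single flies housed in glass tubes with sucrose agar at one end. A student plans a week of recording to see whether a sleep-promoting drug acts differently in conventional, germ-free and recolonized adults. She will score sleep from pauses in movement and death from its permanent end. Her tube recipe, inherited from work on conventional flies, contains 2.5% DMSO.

**Why might germ-free traces end early?**

This much DMSO can be lethal without microbes, although conventional flies cope. Solvent-free tubes would identify the cause, but the recordings would still be lost.

**How should she fill the tubes?**

She should give everyone 0.25% DMSO from the outset, using 25 µL of 400× stock per 10 mL of agar.

**What must she verify?**

Support comes from one strain's survival, so she needs vehicle and plain tubes for each microbial status, even recolonized flies. Matching survival permits drug-versus-vehicle comparisons. A mismatch means repeating with less DMSO.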